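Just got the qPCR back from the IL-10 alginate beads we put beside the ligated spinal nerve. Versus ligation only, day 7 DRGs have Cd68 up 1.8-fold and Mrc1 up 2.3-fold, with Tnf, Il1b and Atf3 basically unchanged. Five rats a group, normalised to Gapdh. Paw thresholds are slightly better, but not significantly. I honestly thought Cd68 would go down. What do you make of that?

My best guess is that you have more macrophages, possibly leaning towards a repair phenotype. Cd68 reflects macrophage abundance and phagocytic activity, and IL-10 can change what these cells do without reducing either, so it needn't fall. However, Mrc1 has risen only about 1.3-fold relative to Cd68, which is weak evidence for a shift with five rats.

I'd weigh these explanations, in order:

- The beads are recruiting macrophages. Alginate can provoke a foreign body response that includes CD206-positive cells, and your comparison can't separate that from IL-10. If blank beads do the same, use ultrapure, low-endotoxin alginate, implant less and trim adherent tissue at harvest.
- IL-10 is changing the macrophages. Higher Mrc1 without higher Tnf or Il1b fits, and you'd expect more CD206 per macrophage than with blank beads.
- Delivery faded before day 7. Plain alginate often releases most of its protein within a few days, so you may have missed cytokine suppression. Measure release at 37°C by ELISA, and consider affinity-binding alginate sulfate if it's too brief.
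- Gapdh has shifted. This is less likely with three targets flat, but check its raw Cts and add Hprt1 or Rpl13a.

The quickest step is to run Aif1, Itgam, Cd163 and Socs3 on your remaining cDNA. If the macrophage markers all rise about twofold, that favours increased numbers. A disproportionate rise in Cd163 and Socs3 supports an IL-10 response.

Unchanged Atf3 is unsurprising, since the axons are still ligated. The thresholds are inconclusive, as five rats a group will only reveal a large effect.

Next time, I'd compare ligation alone, blank beads and IL-10 beads, with roughly 10 to 12 rats each for blinded behaviour and tissue at days 3 and 7. Stain some ganglia for Iba1 and CD206 to see whether the extra cells surround neurons or sit at the capsule. If the beads still disappoint, intrathecal IL-10 would help separate failed delivery from a lack of efficacy.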